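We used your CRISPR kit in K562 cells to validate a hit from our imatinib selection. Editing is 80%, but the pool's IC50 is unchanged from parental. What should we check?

First check whether the protein is gone, because 80% editing can leave many cells with a working copy, especially in near-triploid K562. These are the likely explanations, in order:

- The knockout is incomplete. Check the frameshift fraction by ICE, TIDE or amplicon sequencing, and run a western on the passage you assayed. If protein remains, use two guides targeting an essential domain, or test several verified clones.
- IC50 misses the phenotype. A modest survival advantage can win a long selection without shifting a 72-hour curve. Test it under your original selection conditions.
- Knockout is the wrong model. If the hit was a missense mutation, amplification or increased expression, use a knock-in or overexpression.
- The hit is a passenger or needs a partner. Check resistant cells for BCR-ABL1 kinase domain mutations, amplification and ABCB1 overexpression. For a library screen, confirm that several guides enriched.

The most informative next experiment is to split your pool into DMSO and imatinib at the selection dose, in triplicate, and sequence the target on days 0, 7 and 14. Mix it 1:1 with control-edited cells first, so there is room to see enrichment.

Frameshifts rising only with drug support the hit. If they stay flat despite protein loss, and recreating the original alteration does nothing, move to your next candidate.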